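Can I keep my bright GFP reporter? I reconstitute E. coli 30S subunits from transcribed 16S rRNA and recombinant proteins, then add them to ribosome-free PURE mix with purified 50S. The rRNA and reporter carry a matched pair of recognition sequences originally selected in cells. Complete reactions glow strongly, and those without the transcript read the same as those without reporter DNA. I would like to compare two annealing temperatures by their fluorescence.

Best answer: A reporter records translation by every small subunit that can initiate on it, so its meaning depends on which subunits are in the tube. When native 30S are present, they may read even a published orthogonal Shine–Dalgarno (SD) sequence. Labs report mixed results, from no detectable leak to roughly a tenth of normal expression. In such a mixture you would test the reporter against your own native ribosomes first and, if it leaked, consider complementing both the standard strong SD and the anti-SD.

Your mix starts without ribosomes, and the only 30S you add are those you built. The blank without transcript also shows that any 30S carried over with the 50S contributes nothing measurable.

Keep the bright pair. Run both annealing temperatures in replicate with equal rRNA input, follow GFP for four hours at 37 °C, subtract the blank, and compare the slopes over the linear range. The steeper slope means more 30S activity. Repeat the blank whenever you change your 50S preparation.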